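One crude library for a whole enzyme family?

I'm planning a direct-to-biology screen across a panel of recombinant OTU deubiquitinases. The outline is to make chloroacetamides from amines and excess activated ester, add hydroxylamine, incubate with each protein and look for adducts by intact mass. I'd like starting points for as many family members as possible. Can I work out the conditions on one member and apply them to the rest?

Choose the quench separately for each member. OTUD7B (129–438) and ZRANB1 (343–692) lose their intact-protein signal with libraries given a nominal 100 µM hydroxylamine quench. OTUD4, OTUD5 and OTUD7A do not, so a pilot on one of those would mislead you. The split is something seen in the course of screening, as distinct from a controlled study.

For any other member or construct, measure absolute protein signal with DMSO, quenched reagent blank and unquenched reagent blank in the same run. Retain the quench where it preserves the DMSO signal. A protein that keeps its signal only with the unquenched blank counts as sensitive, and one that tolerates neither blank needs purified products.

Sensitive proteins can be screened successfully without the quench. The remaining ester can react with protein amines and may inflate labelling, so include DMSO-only and reagent-only wells, reject multiple labelling and keep quenched and unquenched rankings apart.

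Split your library before the hydroxylamine step, give the unquenched half to OTUD7B, ZRANB1 and any other sensitive member, and confirm as purified compounds the hits that beat their parent fragments on the same protein.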